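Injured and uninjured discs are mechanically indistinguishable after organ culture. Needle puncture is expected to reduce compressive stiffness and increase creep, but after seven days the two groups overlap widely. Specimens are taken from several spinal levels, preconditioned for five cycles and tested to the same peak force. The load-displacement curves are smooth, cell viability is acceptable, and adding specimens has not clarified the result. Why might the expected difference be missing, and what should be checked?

Most likely, variation between spinal levels is hiding a small injury effect. The same peak force puts different stresses on different-sized discs, and their stiffness rises with stress. Smooth curves and good viability do not exclude this, or the other main causes.

- Check geometry first, using the existing data. Convert force and displacement to stress and strain using disc area and height, then compare slopes over a common stress range, accounting for animal and level. If the scatter shrinks, match levels between groups and load to equal stress in future.

- The puncture may be too small, since narrow tracks tend to seal. Effects are most consistent when needle diameter exceeds about 40% of disc height. Calculate that ratio, confirm in sections that the track reaches the nucleus, and use a larger needle with a depth stop if necessary.

- Hydration may be dominating the response. Discs swell in unloaded culture, and five cycles will not reset their water content. Equilibrate them in saline at 0.1 to 0.2 MPa until height stabilises, which can take overnight for large discs, then precondition until the loops overlap, typically around 20 cycles.

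- The readout may be insensitive. Puncture mainly reduces nucleus pressure, which shows at low loads, while stiffness near peak load can remain normal. Examine low-load stiffness, neutral zone and height loss, and measure creep over an hour at about 0.5 MPa. Run a steel blank too, because a compliant fixture shrinks differences.

Before another culture, test four to six fresh discs, let them recover fully, puncture them and retest, alongside unpunctured repeat controls. If nothing changes, remove some nucleus as a positive control. A response only then means the puncture is too mild, while no response points to the test itself. A clear puncture effect implicates specimen variation or culture, so test each disc before injury and on day seven, culture under a light load, and compare changes from baseline.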